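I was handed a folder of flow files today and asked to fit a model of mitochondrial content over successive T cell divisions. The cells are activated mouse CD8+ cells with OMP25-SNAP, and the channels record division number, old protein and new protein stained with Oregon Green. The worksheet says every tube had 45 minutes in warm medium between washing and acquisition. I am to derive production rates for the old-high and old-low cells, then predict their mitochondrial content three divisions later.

I need a production term, but these files give me starting signal multiplied by 45-minute retention. Mitophagy continues in warm medium, and old-low cells lose green fastest. I would assign them too little production, then count that loss again in my clearance term. The shared timing does not help, and one endpoint cannot determine both quantities.

I will request a rerun with 5 µM Oregon Green for 30 minutes at 37°C, two or three cold washes with five-minute spins at 4°C, and immediate acquisition from ice. Tagged cells must stand well above tag-negative and freshly blocked controls. Companion aliquots should go straight back to 37°C with vehicle or 20 nM bafilomycin A for readings at 30, 60 and 120 minutes.

Within each division and old-label gate, I will subtract the time-matched tag-negative median to get S(t). S(0) will inform production, allowing for earlier turnover, and S(t)/S(0) will inform loss. Protection by bafilomycin would support lysosomal clearance. I cannot call the decay a protein half-life, since acid quenching may contribute.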